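A biotechnologist would expect E. coli K-12, which makes no O-antigen surface sugar, to be a clean host for attaching foreign sugars to proteins. Yet its remaining O-antigen genes can leave most of the protein unmodified, possibly by competing for ingredients.

A yeast geneticist similarly trusts matched strains when testing a gene that kills spores lacking it. But one parent may have acquired an antidote gene, making the killer seem harmless. In both cases, the stock's history is mistaken for a property of the thing tested.

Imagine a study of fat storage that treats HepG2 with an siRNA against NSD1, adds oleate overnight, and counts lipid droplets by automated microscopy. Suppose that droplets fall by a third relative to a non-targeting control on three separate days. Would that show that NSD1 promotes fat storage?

The inference trusts a workhorse stock to be normal in an untested respect, and so would hand its quirks to the gene. HepG2 stands where the bacterium and yeast did, although its trouble is a shortage, with nothing to delete. Its NSD1 mRNA is nearly absent. The droplets would probably reflect an off-target effect, which can repeat perfectly well.

No role for NSD1 follows until expression is confirmed in those cells, whatever phenotypes have been published. Test the stock by RT-qPCR and western blot beside an expressing line. If a correctly sized band disappears on knockdown, confirm the droplet effect with independent siRNAs or rescue. If nothing is detectable, ask the question in a line that makes NSD1.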